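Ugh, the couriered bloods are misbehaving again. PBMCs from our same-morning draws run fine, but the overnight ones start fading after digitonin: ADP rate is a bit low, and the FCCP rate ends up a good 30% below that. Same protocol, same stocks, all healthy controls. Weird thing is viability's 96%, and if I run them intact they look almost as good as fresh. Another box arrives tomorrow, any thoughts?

My bet is that overnight cells tolerate less digitonin. Too much depresses the FCCP rate first, then the ADP rate, while viability and intact runs miss it.

Tomorrow, run the full protocol with your usual dose against half at equal cell density. Aim for ADP and FCCP rates about equal and both high. If ADP falls short, go up a little. Don't take the peak of a succinate and ADP titration, which overdoses PBMCs. Add 10 µM cytochrome c after ADP. Rescue supports outer membrane damage, though no response doesn't clear digitonin. If FCCP causes a drop at both doses, use smaller steps.

Check a smear too, since granulocytes contaminate PBMCs from older blood and skew your dosing. CD15 depletion helps, as does shipping insulated at room temperature and running within 24 hours.

If they still fade, use intact measurements. Holding half a local draw overnight gives you matched material for optimizing the dose.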